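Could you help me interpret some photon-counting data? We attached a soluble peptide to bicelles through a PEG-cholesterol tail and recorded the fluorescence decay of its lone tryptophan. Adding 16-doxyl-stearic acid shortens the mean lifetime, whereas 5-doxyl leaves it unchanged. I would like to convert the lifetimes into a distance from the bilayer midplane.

That pattern supplies no distance, even from lifetimes. The flexible 16-doxyl chain probably bends upward to meet surface residues, whereas true insertion usually brings quenching by both labels.

First, establish bicelle binding by diffusion NMR, since unattached peptide would mimic surface exposure. Next, record decays across an acrylamide series, with and without bicelles. Fit τ₀/τ = 1 + kqτ₀[acrylamide], where τ₀ is the unquenched lifetime and kq measures accessibility. Finally, compare steady-state spectra. Binding with largely preserved kq and no blue shift indicates a surface tryptophan. Assign burial only if strong protection and spectral changes coincide.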